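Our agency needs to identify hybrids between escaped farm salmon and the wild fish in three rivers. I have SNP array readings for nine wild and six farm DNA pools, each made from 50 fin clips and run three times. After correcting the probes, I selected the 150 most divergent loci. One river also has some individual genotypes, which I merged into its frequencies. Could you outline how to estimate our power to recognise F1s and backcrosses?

Pool frequencies are inferred from the relative brightness of two allele signals, with impossible values clipped to 0 or 1. Noise, and probably overlooked rare alleles, can make farm and wild fish seem too distinct. Neither excellent calibration r² nor holding back pools rules this out.

Start by typing several pools' fish singly, ideally ones outside the calibration set. With the comparison population held constant, find how much pooling raises Fst, both overall and at your 150 loci.

Next, set apparently fixed frequencies to 0.025 or 0.975, tuning that margin to the alleles actually missed. For every frequency f, take the first Beta(kf, k(1 − f)) draw nearer than f to the opposite parent's value, initially using k = 200. Include the partly pooled river. Reduce k until simulated parental panel Fst drops by at least the measured excess, then generate and classify hybrids.

Finally, rerun with populations uninvolved in picking loci to address selection bias. This heuristic has been assessed only with simulated hybrids, so avoid calling its frequencies unbiased.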